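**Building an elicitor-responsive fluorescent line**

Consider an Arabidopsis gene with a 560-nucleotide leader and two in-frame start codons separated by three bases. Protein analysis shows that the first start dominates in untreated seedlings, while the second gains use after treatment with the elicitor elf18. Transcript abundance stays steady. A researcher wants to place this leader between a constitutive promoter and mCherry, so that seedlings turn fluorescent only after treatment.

The first start must become an efficient out-of-frame decoy. Merely shifting its frame leaves resting fluorescence, because some ribosomes scan past it. The key is to strengthen its context and lengthen the gap together, as either alone can still leak. Induction can survive both changes.

1. Retain the entire leader and begin mCherry at the second start, omitting the native downstream coding region.
2. Put a strong, adenine-rich context, with a purine at −3, immediately before the first start.
3. Add a 15-nucleotide spacer, such as five histidine codons, and one frameshifting base. The gap is now 19 bases.
4. Exclude extra starts, and any decoy-frame stop before mCherry, which could permit reinitiation.

Compare this design with frameshift-only, context-only and spacer-only versions after mock and elf18 treatment, using in-frame counterparts as positive controls. Check background by immunoblot, and confirm that protein rises while mRNA does not.

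These guidelines derive from a single leader, and 15 nucleotides is only a starting point. If performance is poor, vary the spacer in steps of three and adjust context strength.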